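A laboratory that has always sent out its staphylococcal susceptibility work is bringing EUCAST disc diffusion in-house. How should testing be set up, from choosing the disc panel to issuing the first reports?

Start with a small panel, follow the EUCAST manual and reading guide exactly, and keep sending isolates out until you have verified your own results.

Agree the panel with your clinicians and pharmacist. A good set for two 90 mm plates is cefoxitin 30 µg, erythromycin 15, clindamycin 2, norfloxacin 10, gentamicin 10, tetracycline 30, co-trimoxazole 25, rifampicin 5, fusidic acid 10 and linezolid 10, plus benzylpenicillin 1 unit for S. aureus. Norfloxacin is only a screen, so add levofloxacin 5 µg if you see much bone and joint infection. Vancomycin, teicoplanin and daptomycin need MICs, which can still be referred.

Buy ready-poured Mueller-Hinton agar, 4 mm deep, and store discs cold with desiccant, letting them warm before opening. Make a 0.5 McFarland suspension from several matching overnight colonies. Swab within 15 minutes, apply discs within another 15 and incubate within 15 more, at 35 °C in air for 16 to 20 hours. Place erythromycin and clindamycin 12 to 20 mm apart, edge to edge, to detect inducible resistance. Identify isolates to species, because cefoxitin and several other breakpoints depend on it.

Run S. aureus ATCC 29213 for about 20 days while staff train, aiming for means within about 1 mm of target, and use NCTC 12493 as an MRSA control. If zones drift together, check inoculum and agar depth; if only one drifts, suspect that disc.

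Then compare 30 to 50 isolates with your referral laboratory, including MRSA, inducible clindamycin resistance and coagulase-negative species. Ask them early to save resistant strains for you. Aim for at least 90% category agreement, preferably 95%, and resolve every falsely susceptible result.

Before going live, test the reporting rules in your computer system, join an external quality scheme and tell clinicians that I means susceptible with increased exposure. Continue daily controls, have a senior review the first month's reports, and refer unusual findings such as linezolid resistance.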